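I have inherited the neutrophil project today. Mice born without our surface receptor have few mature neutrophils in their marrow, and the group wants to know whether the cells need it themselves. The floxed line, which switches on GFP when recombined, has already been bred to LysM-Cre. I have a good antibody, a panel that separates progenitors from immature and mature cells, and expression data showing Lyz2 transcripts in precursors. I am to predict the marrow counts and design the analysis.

Before predicting anything, I need to find the stage at which these cells run out of receptor. Lyz2 transcripts only tell me when Cre might start being made. Recombination takes time, some cells never undergo it, and receptor made beforehand has to decay or be diluted by division. A precursor could pass the dependent step on its old supply and leave me with normal counts.

First, I will score the GFP-positive fraction in every maturation gate, checking it against genomic PCR on sorted cells.

Second, I will stain for the receptor in those gates. The fraction remaining is (GFP-positive intensity − background) / (control intensity at the same stage − background). Stained germline-null cells can supply the background. I will forecast a shortage like the germline one only if most cells have lost the protein before the transition that needs it. If it lasts through that transition, counts may well be ordinary.

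Third, I will compare GFP-positive and GFP-negative cells from the same marrow. If green cells become scarcer with maturity, escapees are probably being favoured. If they become commoner, deletion is probably continuing and being tolerated.

Fourth, I will measure a downstream target and the signalling response to ligand. The target could fall while the cells survive perfectly well, so I still need absolute counts.

Fifth, I will run germline knockouts alongside, checking their general health and other lineages. Their defect could originate outside neutrophils, so it cannot settle the question alone. Vav-iCre would delete earlier, but it acts throughout the blood system and would need the same validation.

If counts are normal while receptor remains, I can say only that neutrophils tolerate that much loss. Either the remainder suffices or the requirement has passed. I do not yet know how this allele behaves, and fast excision with rapid protein turnover could still produce a strong defect.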